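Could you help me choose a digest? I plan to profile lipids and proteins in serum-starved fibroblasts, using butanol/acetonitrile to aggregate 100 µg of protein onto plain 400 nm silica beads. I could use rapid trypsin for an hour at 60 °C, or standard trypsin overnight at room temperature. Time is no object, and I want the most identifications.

Your protein will be clumped, yet it counts only if a reagent reaches it. Whatever is shielded tends to be recorded as absent. In fish retinas, cells under leftover jelly stain faintly and get missed, even while counts elsewhere look normal. Your aggregates may likewise keep trypsin out, although that is unproven, leaving you a needlessly short protein list.

Take the rapid route, which identifies roughly a quarter more proteins on these beads. Add 4 µg of heat-stable trypsin in 100 µL of rapid digestion buffer, with reductant and alkylating agent, and shake at 60 °C for 60 minutes. Compare digests by identifications, because missed cleavages reflect only released peptides and favour the poorer overnight method.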